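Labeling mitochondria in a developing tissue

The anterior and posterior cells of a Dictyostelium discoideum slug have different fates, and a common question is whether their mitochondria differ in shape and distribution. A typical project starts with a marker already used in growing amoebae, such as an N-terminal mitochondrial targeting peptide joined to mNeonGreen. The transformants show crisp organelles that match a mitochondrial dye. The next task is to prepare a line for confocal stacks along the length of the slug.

Begin by asking which end of the partner can carry a tag. In this organism, mNeonGreen with nothing attached to its C-terminus may perform well in amoebae and then go mostly dark in slugs. Where the partner allows it, place mNeonGreen first, followed by a linker and the partner. A mitochondrial targeting peptide must lead, however, so the fluorophore comes last. In that position, use Achilles, excited at 488 nm and collected through a GFP filter.

Driving the marker from coaA gives more even slug expression than act15, but is no substitute for changing the fluorophore.

The evidence for this loss is narrow, reports from different groups disagree, and a protein inside an organelle may behave differently. Test the old and new markers side by side with the backbone, promoter and microscope settings held constant. Record background-corrected intensities from growing cells and from anterior and posterior regions of some ten slugs per marker, then divide each slug median by its growth median. If mNeonGreen retains far less than Achilles, retire it. Also confirm independently that bright spots in slugs are mitochondria, since aggregates can resemble them.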